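Beyond a certain point, driving a process harder returns less. To silence genes in bottle gourd, researchers soak germinated seeds in bacteria that deliver the silencing construct. The density customary for leaves yields far fewer silenced seedlings than a dilute suspension, possibly because it stresses them. A conventional dose can already be too much.

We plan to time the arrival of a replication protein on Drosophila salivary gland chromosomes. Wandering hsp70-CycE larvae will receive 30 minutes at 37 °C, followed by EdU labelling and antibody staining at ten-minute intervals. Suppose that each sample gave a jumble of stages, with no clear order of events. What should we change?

The induction strength has never been compared with anything milder, and a treatment that also burdens its target can undercut itself.

| Gourd | Gland |
|---|---|
| Bacterial density | Shock temperature |
| Possible seedling stress | Interrupted transcription |
| Silenced seedlings | Nuclei starting together |

The match points towards less heat. Otherwise, differences in starting time could be mistaken for erratic protein recruitment.

The right setting comes from fly work, since the analogy cannot supply it. At 37 °C, S phase entry is late and scattered, probably because cells resume transcription unevenly. Pulse for 30 minutes at 35 °C instead, which narrows entry to about 20 minutes. Select larvae about to pupate, so that natural S phases are mostly over. Let them recover at room temperature, and concentrate dissections at 70–90 minutes after the pulse, adding a 60-minute sample to precede the first entrants.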